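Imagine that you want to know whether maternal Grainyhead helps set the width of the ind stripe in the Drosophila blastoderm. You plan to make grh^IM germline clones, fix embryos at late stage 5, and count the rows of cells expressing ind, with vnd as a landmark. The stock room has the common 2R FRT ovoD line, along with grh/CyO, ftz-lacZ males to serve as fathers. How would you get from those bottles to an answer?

Your first instinct will be ovoD, since it lets only clones make eggs. But the common 2R chromosome is zygotically lethal over grh alleles. There will be no females to make clones in. An ovoD on another chromosome avoids the lethality, but it cannot select clones on 2R.

You can see the problem in one generation, before building anything. Without heat shock, cross your balanced ovoD males to three kinds of balanced female: two with independent grh alleles, and an FRT control with normal grh. Count about 100 adults from each. A viable combination gives about a third without the balancer. If only the control has that class, you have shown the incompatibility.

What works is GFP. Induce FLP recombination in FRT42D grh^IM/FRT42D GFP females, using a maternally expressed marker, and give them mates with no GFP. A heterozygous germline loads its eggs with fluorescent protein, and a mutant clone cannot. So, before fixation, sit at the microscope and pick the dark embryos. You won't get many, so detect ind, vnd and lacZ together.

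Your heterozygous fathers make half of those embryos zygotic nulls. Which half? Don't answer, "The ones without lacZ stripes." Although half should carry the balancer, very few appear to stain when maternal grh is gone. Perhaps Grh supports ftz expression, but that is unproven, and poor staining or staging could look identical. Stain dark and green siblings of the same stage side by side. Unless both groups are about half striped, call zygotic genotype unknown.

Expect ind to range from a thin, weak stripe to almost nothing, and don't assume that the worst embryos are the nulls. Unless your test cross produces grh/ovoD females, use GFP, sort by hand, and report that whole range.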